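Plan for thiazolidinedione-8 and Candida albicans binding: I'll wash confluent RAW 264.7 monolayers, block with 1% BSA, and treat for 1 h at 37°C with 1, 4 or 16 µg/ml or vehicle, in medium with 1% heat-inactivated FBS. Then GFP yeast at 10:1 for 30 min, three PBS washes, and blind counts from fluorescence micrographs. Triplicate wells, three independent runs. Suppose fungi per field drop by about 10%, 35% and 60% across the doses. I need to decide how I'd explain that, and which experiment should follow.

A yeast cell enters the count only if it settles, attaches, stays through three washes and remains fluorescent. The compound could lower the number at several of these steps.

One route is loss of the macrophages themselves, since dying cells would wash away with their yeast. To explain the top dose, roughly 60% of the monolayer would have to detach or stop binding within 90 minutes. That would be severe acute toxicity, which is unlikely at these concentrations and should be obvious in a confluent layer. Killing by Candida generally takes hours of hyphal growth, so 30 minutes adds little, and the vehicle wells receive the same fungus. A brightfield image of the counted fields and a viability stain would settle this easily.

Attached yeast can also be engulfed within 30 minutes at 37°C, so the count includes both surface and internal cells. However, engulfed yeast had to bind first, and their cytoplasmic GFP should largely remain visible over so short a period. Loss of fluorescence is therefore a poor explanation for a 60% fall, although reduced uptake could leave more yeast exposed to washing.

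The compound also needs following. No washout is specified before the yeast are added, so both partners encounter it. Pretreating the macrophages does not establish that they are the target, because the yeast could be affected during the binding period.

The likeliest explanation is a real, dose-dependent reduction in stable attachment of Candida to macrophages, with the affected partner still unknown. The next experiment should compare macrophages pretreated and washed, yeast pretreated and washed, and compound present only during binding, each against vehicle at the 16 µg/ml dose. Counting yeast per macrophage, with calcofluor white added briefly at the end to mark external yeast, would separate binding from uptake. An effect that follows the yeast would point to adhesins or the cell wall, while one that follows the macrophages would point to their receptors or uptake machinery.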